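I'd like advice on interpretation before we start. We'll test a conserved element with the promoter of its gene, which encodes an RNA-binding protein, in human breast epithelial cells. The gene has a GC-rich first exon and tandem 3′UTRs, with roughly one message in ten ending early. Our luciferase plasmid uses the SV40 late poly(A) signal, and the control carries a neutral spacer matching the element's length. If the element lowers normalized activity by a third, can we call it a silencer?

Most reviewers would first suspect a plasmid size effect, which your matched spacer answers. My concern is that you are measuring a product of two efficiencies, with one artificially held at its ceiling. In that arrangement losses in the free factor show, while gains in the fixed factor cannot, so even the sign of the overall effect can mislead.

For you, transcription is free to vary and 3′ processing is held near completion by SV40. Yet the gene's proximal site, used so seldom, is probably weak. An enhancer can increase mature mRNA by improving cleavage at a site like that without raising transcription, and its SV40 reporter may stay level or fall. You could therefore label such an enhancer a silencer. The evidence comes from very few genes, so this is an alternative to exclude.

Call your SV40 control A and its element-bearing partner B. Make matching plasmids C and D, with SV40 wholly replaced by about 100 bp around the proximal site, including the processing elements on both sides. Transfect equimolar amounts. B/A estimates the transcriptional effect, and (D/B)/(C/A) the processing effect. Always give D/C as well: your supposed drop in B would produce a processing ratio of 1.5 even if D merely equalled C.

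If D exceeds C, look for reduced read-through, with unchanged mRNA stability and start site. Name the element only after perturbing it in the genome and measuring both total mRNA and the long-isoform fraction, including a condition that activates the factors that bind it.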